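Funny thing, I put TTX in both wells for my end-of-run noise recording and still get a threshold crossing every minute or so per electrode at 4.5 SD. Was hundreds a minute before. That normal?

Yes, that's normal. Random noise occasionally crosses 4.5 SD, and at typical spike recording bandwidths, around one to a few crossings a minute per electrode is what you'd expect. The drop from hundreds shows that the TTX worked and that nearly all your earlier events were neural.

Keep that rate as your false positive floor. For a fair comparison, apply the same thresholds in microvolts that you used before TTX, since the SD can shrink once spiking stops. An active electrode cutoff of five to ten spikes a minute would sit comfortably above it.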